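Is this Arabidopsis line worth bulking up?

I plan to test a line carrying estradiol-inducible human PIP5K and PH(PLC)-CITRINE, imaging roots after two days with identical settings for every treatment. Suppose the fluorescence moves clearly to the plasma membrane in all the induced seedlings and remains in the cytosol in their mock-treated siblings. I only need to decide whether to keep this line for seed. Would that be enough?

Yes, that would be enough. The trouble with this sensor arises when people reject a line for showing no recruitment. In Arabidopsis roots expressing induced HsPIP5K, PH(PLC) can sit in the cytosol despite a huge rise in seedling PtdInsP2, and such lines need their lipids measured before anyone throws them out.

You are describing clear recruitment that depends on induction and is absent from the mock. A tendency to miss increases gives you no reason to reject a positive signal. Keep the line and grow it for seed.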